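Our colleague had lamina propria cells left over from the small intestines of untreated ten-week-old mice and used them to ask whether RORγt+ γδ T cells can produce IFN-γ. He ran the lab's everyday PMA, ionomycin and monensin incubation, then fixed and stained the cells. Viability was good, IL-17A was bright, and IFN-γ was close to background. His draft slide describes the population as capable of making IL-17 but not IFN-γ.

The slide's conclusion is premature, because these cells show almost no IFN-γ without priming, however bright their IL-17A. He should give fresh cells mouse IL-23 (40 ng/mL) for 3 hours at 37°C without a transport inhibitor. He should then add PMA (50 ng/mL), ionomycin (750 ng/mL) and GolgiStop (1 µL/mL) for 3.5 hours, stain both cytokines, and subtract the monensin-only background from the total IFN-γ+ percentage. Substituting IL-12 would undercount, mainly by missing IL-17A/IFN-γ double producers. Evidence for that gap is limited, so he should check it in paired wells.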